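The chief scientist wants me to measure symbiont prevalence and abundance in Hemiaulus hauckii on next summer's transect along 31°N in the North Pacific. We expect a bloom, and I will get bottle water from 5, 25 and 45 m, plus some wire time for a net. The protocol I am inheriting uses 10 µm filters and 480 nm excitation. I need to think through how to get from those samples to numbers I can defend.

These counts come from someone scanning a filter and recording each orange trichome inside a host, so a zero means only that nothing orange was visible. In H. hauckii blooms in this region, the symbiont can fluoresce red and be invisible on filters, making hosts look empty when nearly all carry it. Its colour is unexplained, and the evidence is informal, so I'll check it on my own material. Orange Richelia in other diatoms would be no reassurance.

First I'll haul a 35 µm net vertically through the top 50 m and divide the live catch. I'll score about 30–50 cells, drawn from several chains, on a filter, another set intact on glass and a third crushed on glass. If we have green excitation, I'll try that on the filter too.

The third set matters most, because the red form usually stays concealed in whole cells even on a slide. I'll crush each cell slightly and tease it apart, then look with transmitted light and epifluorescence that lets red through. Any trichome with a heterocyst counts, whatever its colour. No cell gets a negative until I have dispersed its contents. All this has to be done at sea.

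That gives me prevalence and heterocysts per positive host, but no concentration or depth profile. For host numbers, I'll settle 50 ml of formalin-preserved water from each bottle and count on the inverted microscope. I'll also crush live cells from my three depths to see whether both ratios are similar. If so, I can try hosts per litre × prevalence × mean heterocysts per positive host, reporting it as an estimate of heterocysts per litre that assumes the net catch represents the bottles.

If crushed cells are empty too, I'll report none detected and the number scored. If they merely match the filters, the inherited protocol stays. If they reveal more, I'll score crushed cells and count hosts separately.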